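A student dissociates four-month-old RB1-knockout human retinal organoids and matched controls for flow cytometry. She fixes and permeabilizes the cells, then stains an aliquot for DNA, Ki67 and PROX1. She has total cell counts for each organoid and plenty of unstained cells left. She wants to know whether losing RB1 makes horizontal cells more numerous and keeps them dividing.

**1. What would a quick PROX1 gate get wrong?**

It would count tumor-like cone precursors as horizontal cells. These precursors proliferate and can express PROX1, so horizontal cells may appear to expand and divide even while their share falls.

**2. How should she stain and gate instead?**

She should add a cone-lineage antibody to the same tube, such as RXRγ or CRX, confirming that it labels tumor cells and spares control horizontal cells. After gating singlets, she splits PROX1-positive events into cone-negative candidate neurons and double-positive cone-like cells. She reports candidates per organoid and Ki67-positive candidates divided by all candidates. A separate tube cannot identify which events to exclude. Adding ONECUT1 is unreliable because cone precursors can transcribe that too.

**3. What still needs checking?**

This gating has not been benchmarked, so she should measure contamination in each genotype as double-positive events divided by all PROX1-positive events. Cycling candidates need a further panel containing VSX2, since progenitors can also express PROX1. Single-cell RNA sequencing offers an independent comparison.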